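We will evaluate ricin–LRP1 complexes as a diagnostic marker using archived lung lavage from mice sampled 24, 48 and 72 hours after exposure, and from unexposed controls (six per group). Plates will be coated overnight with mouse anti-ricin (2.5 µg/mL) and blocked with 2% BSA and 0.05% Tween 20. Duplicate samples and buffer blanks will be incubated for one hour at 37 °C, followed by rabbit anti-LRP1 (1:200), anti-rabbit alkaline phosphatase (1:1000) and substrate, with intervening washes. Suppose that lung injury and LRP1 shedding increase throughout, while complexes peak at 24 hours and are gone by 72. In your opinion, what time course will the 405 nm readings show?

Let's imagine we get the wrong time course despite clean blanks and unexposed controls, and work backwards. Neither control contains fluid from an injured lung, so the step they cannot check is the sample incubation. Free LRP1 or inflammatory proteins could stick to the well and attract the detection antibodies, giving a signal that grows with injury.

How much would that take? To move the peak, retained material at 48 or 72 hours would have to rival the specifically captured complex at 24 hours. We have blocked with BSA and Tween, lavage is fairly dilute even after injury, and we wash before detection. Free LRP1 has no particular affinity for the anti-ricin coat, so it should wash away without competing for capture. The same goes for the lung's own alkaline phosphatase. A slightly raised late background is plausible, but a reversed trend is unlikely.

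We might also ask whether captured ricin, being a lectin, binds sugars on the detection antibodies, which would escape both controls too. However, IgG's main glycans are fairly shielded, and this signal would require available ricin in the lavage, which should decline after exposure. It could inflate the early reading somewhat, but would not follow rising LRP1 shedding.

So we expect the 405 nm readings to follow the complexes, being highest at 24 hours, lower at 48 hours and at or near unexposed levels by 72 hours. The marker would therefore detect exposure early, while a negative result at 72 hours would not exclude it.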